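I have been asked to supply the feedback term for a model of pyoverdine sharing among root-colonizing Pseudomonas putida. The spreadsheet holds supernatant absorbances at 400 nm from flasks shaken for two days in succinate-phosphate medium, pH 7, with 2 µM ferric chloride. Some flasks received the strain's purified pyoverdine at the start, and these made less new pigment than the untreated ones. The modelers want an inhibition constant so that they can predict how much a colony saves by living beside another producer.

These numbers arise from two overlapping effects: pyoverdine delivers iron, and it may signal for more synthesis. On ferric chloride, untreated cells are iron-limited and already producing heavily, so relief of starvation can make an inducer look inhibitory. My feedback term could have the wrong sign.

Before fitting, I need a repressed baseline. I will request flasks given 0, 1, 3 or 10 µM pyoverdine first, then freshly dissolved ferrous sulfate to 2 µM, so that binding precedes precipitation. Despite aeration, this salt can keep synthesis off for two days without a chelator. Ferric flasks will run alongside.

My response variable will be net synthesis in µM, calculated as A400/0.019 minus the dose for a 1 cm path. The untreated ferrous flasks must grow with almost no pigment; otherwise, we titrate iron to the lowest repressing level. Induction at the 1 µM dose argues against sequestration, provided 1 µM iron alone represses.

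The evidence for this salt effect is narrow, so our own controls must confirm it. Until then, the inhibition constant waits.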